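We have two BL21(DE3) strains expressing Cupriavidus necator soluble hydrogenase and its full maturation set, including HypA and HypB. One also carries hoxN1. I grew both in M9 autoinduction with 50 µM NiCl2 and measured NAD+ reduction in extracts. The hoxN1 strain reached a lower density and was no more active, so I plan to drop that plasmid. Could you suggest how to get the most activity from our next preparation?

Dropping hoxN1 now could mean discarding your better strain. With that permease, 25–100 µM nickel can impair growth and substantially reduce activity, whereas at 1 µM you can expect the permease to double or triple activity. Even your other strain should need only 1 µM. Giving it more will not recreate the HoxN1 advantage. High doses help this enzyme when HypA and HypB are missing, and then only partly.

1. Work out the minimum requirement as enzyme yield in mg/L divided by mass in kDa. At 20 mg/L and about 200 kDa, the product holds just 0.1 µM nickel, though incomplete uptake means you must supply more.
2. Most importantly, grow both strains at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three independent cultures per dose.
3. Use M9 containing 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, at 22–25°C. Record growth and sample at 36, 38 and 40 hours, because overshooting by several hours can cost much of the activity.
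4. Prepare extracts under argon with 50 mM succinate. Measure H2-driven NAD+ reduction, including 5 µM NADH to eliminate the activation lag.
5. Calculate U/mg as (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).
6. Find the lowest dose at which each strain peaks, and compare them there. Aim for roughly 4–7 U/mg with HoxN1 and 2–3 without. If both fall far short, examine induction, harvest timing and lysis too.

Let this series confirm the dose, since 1 µM rests on limited evidence and not every lab sees the same response. Repeat it if you change systems. The same organism's regulatory hydrogenase, induced with IPTG, can profit from 100 µM even with a permease, and that contrast remains unexplained.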